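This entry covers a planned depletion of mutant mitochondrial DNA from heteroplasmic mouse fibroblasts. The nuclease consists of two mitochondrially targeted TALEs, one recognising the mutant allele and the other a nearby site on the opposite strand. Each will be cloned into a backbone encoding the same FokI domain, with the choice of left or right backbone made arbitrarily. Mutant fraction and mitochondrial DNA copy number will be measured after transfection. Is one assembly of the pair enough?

The assignment of catalytic parts to TALEs matters when those parts are unequal. A DdCBE split at G1333 is such a case: in mouse 3T3 cells, it edits a roughly central cytosine better with its C-terminal half on the TALE binding the opposite strand. An arbitrary assignment can then make a good site seem weak. Here both monomers carry the same FokI domain, so there is nothing to orient.

1. Confirm the binding sites and their spacing, since the FokI domains must dimerise to cut and selectivity depends on recognising the mutant allele.
2. Clone either TALE into either backbone, because each receives the same catalytic domain whichever you pick.
3. Transfect both monomers together, with a mock-transfected culture alongside, so that drift in heteroplasmy is not mistaken for cutting.
4. Measure mutant fraction and copy number, because cleavage removes genomes and the total may take time to recover.
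5. Omit a swapped version, which would reproduce the same two TALE–FokI fusions. Build one pair and proceed with the depletion.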